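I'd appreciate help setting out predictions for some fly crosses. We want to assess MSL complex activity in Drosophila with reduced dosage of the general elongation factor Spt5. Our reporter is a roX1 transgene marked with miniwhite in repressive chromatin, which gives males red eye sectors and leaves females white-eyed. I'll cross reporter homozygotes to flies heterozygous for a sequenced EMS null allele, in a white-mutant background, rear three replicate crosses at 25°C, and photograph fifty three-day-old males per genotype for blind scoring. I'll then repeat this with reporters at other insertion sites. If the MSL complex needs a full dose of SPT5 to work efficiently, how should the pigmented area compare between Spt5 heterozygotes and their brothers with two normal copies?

Let's draw the chain from complex to colour. The roX1 sequence recruits MSL in males, the complex helps open the surrounding repressive chromatin, and miniwhite comes on in some eye cell lineages. Females lack the assembled complex and stay white. Pigment scoring relies on a white-mutant background and a reporter poised near its switching threshold. We have both, and males with partial sectors leave us room to see a decrease.

Could halving SPT5 lower miniwhite directly, since it is a general elongation factor? To mimic our result, that would have to push whole patches below visible pigmentation. One good copy generally supports ordinary transcription well, and a modest fall in output should mainly make red sectors paler, whereas we are scoring their area. A direct effect on silencing is possible, but we have no particular reason to expect it to dominate. An MSL-independent variegating miniwhite line would check this when we come to claim specificity. The white-eyed sisters cannot, because they have no pigment to lose.

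We should also consider what else separates the brothers. Each gets one reporter copy, and they share rearing conditions and the source of their Y chromosome. However, the mutagenised chromosome may carry other lesions, and the controls may inherit a balancer that modifies variegation. These would need to be strong modifiers to hide or imitate a marked loss of sectors, and an independent allele over an ordinary chromosome would settle that. The additional insertion sites deal with peculiarities of any one location.

So, if MSL needs a full dose of SPT5, we predict a smaller pigmented area in the Spt5 heterozygotes than in their brothers, with fewer or smaller red sectors and more white eye. We expect the same direction at the other repressive sites, although the size of the drop will vary, and it need not be twofold. Females should remain white in both genotypes.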